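One bright RNA spot in a nucleus is easily misread as the position of its gene. In fetal muscle, H19 RNA often forms a spot far from both gene copies, possibly by migrating after it is made. In general, finding a product does not locate its producer.

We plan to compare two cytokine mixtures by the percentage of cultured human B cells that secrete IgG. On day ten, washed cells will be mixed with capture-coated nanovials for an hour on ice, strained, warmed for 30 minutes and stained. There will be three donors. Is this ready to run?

The plan infers origin from location, after allowing time for movement. Wherever a product can travel and persist, sources get assigned to the wrong places.

| Nucleus | Nanovials |
|---|---|
| Active gene | Secreting cell |
| RNA | Released IgG |
| Distant spot | Bright nanovial holding a non-secretor |

Transfer is established for the nanovials. Residual secretion during cold loading inflates the positive percentage, so a mixture yielding a few prolific cells could seem to convert many.

The plan needs one addition. A misplaced RNA spot can be exposed afterwards by staining the gene, but stray IgG should be intercepted. Add unconjugated soluble anti-IgG at about 25 µg/mL before the cells meet the nanovials, and rinse it away cold before warming. Keep the 30-minute capture, because extending it compresses differences between secretors.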